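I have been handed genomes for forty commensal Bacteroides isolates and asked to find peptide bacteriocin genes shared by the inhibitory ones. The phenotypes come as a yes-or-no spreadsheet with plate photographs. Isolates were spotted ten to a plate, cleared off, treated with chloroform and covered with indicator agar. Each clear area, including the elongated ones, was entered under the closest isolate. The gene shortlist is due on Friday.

A quick comparison could discard the right gene because some of my "producers" are inactive bystanders. Poured agar can apparently drag a poorly diffusing peptide over the surface, leaving trails and isolated patches at other isolates' positions. That inhibition can be real while the label is wrong.

I need to repair the labels first. I will review whole plates and mark doubtful assignments unresolved. Wherever the source is unclear, I will have every isolate from that plate retested alone, with a producer-free control. Recurring inhibition of any shape earns a yes. Then I can compare genomes.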